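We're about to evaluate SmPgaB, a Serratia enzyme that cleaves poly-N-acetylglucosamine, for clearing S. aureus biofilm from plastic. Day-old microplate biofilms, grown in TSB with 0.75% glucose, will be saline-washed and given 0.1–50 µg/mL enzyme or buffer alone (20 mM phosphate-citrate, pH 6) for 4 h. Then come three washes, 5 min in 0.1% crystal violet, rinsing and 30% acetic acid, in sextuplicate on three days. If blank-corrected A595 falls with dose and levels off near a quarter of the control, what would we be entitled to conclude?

The crystal violet assay was developed for adherent bacterial films on plastic, staphylococci among them. It relies on the film surviving rinsing and on dye binding roughly tracking the material present. Your biofilm suits it well, but I would consider whether digesting the matrix could reduce staining while leaving the cells behind. For that to explain a 75% fall, poly-N-acetylglucosamine would have to hold most of the dye. Crystal violet is cationic and binds mainly to cells and anionic material such as DNA, whereas this polymer is neutral to positively charged. A fall that large therefore points to cells leaving with the matrix.

The enzyme also needs a film that depends on its substrate. Many S. aureus strains grown with glucose rely mainly on proteins and extracellular DNA, so you could see little effect. That limits generalisation to other strains, but would not undermine the dose-dependent loss you describe.

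Four hours in phosphate-citrate followed by three washes could itself loosen some biofilm. Your control receives the same treatment, however, so this cannot explain the dose response. It only means that the measured removal includes the help of rinsing.

You would be entitled to conclude that the SmPgaB preparation removes about three quarters of the stainable, attached biomass of this strain's day-old biofilm under these conditions, relative to buffer. That is consistent with poly-N-acetylglucosamine being important to its cohesion, and a catalytically inactive enzyme would confirm that cleavage is responsible. The plateau means that more enzyme removes little more within four hours. The remainder could be cells held by other adhesins or polymer the enzyme cannot cleave, and the stain will not distinguish them. You could report substantial dispersal, but claims of killing or complete clearance would need viable counts from both the surface and the released material.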